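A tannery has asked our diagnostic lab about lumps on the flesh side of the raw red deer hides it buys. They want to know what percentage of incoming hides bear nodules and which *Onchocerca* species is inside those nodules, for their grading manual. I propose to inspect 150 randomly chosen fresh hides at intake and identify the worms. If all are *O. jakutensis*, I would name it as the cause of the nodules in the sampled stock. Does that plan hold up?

Yes, it does. Hides mislead when they are used to say which species the deer carried, because skinning leaves *O. flexuosa* nodules on the carcass while those of *O. jakutensis* come off with the skin, a pattern noted by eye rather than established by counts. Your question concerns the hides the tannery buys. Anything left on a carcass is no part of that stock, so you are sampling exactly the material you want to describe.

Lay each hide flesh side up, record whether it bears nodules, and cut them out under that hide's number. Release the worms in 10% v/v subtilisin solution, pH 8.0, with 2 drops of Mollescal-C per 10 ml, at 58 °C. Two hours is the starting time for small nodules. Fix in 70% ethanol and identify by microscopy, with the usual nd5 confirmation.

Go ahead with the 150 hides, give the percentage affected, and name the species you identify as the cause of those nodules in the grading manual.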